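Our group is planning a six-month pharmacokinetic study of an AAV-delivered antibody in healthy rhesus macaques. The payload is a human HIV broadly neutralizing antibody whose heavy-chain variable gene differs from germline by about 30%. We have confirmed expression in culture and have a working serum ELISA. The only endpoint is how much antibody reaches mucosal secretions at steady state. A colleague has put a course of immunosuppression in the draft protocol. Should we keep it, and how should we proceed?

Keep it, and plan for a substantial risk of anti-drug antibodies (ADA). The poor record of vectored HIV antibodies can mislead when it is applied to a different kind of payload, such as a lightly mutated mouse antibody on rhesus constant regions. There, a pilot without drugs is the sensible start. Your payload is itself an HIV antibody about 30% from germline, so that record applies directly. Heavy mutation correlates with ADA, and serum antibody may disappear within weeks. You also have no lymphocyte endpoint for the drugs to distort.

Proceed with the usual precautions.

1. Put the variable domains on rhesus constant regions, using IgG1 with the LS substitutions if that suits your pharmacokinetic question. This removes avoidable foreign sequence, although the mutated variable domains remain potential targets.
2. Include miR-142 target sites in the 3′ untranslated region to limit expression in antigen-presenting cells. Do not count on them alone to prevent ADA.
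3. Confirm that the final construct expresses, binds antigen and is measured accurately by your ELISA in both serum and secretions.
4. Choose animals seronegative for your capsid, and bank baseline samples.
5. Agree on the immunosuppressant, dose, duration and safety monitoring with your veterinarian. Cover vector administration and the early rise in expression.
6. Measure serum antibody and ADA weekly at first, and again frequently after the drug is withdrawn. Rising ADA with collapsing antibody indicates immune clearance.
7. Collect paired serum and mucosal samples once levels are stable, preferably after drug washout, and calculate their concentration ratio for each animal.

No regimen guarantees lasting expression, so check yours in the first few animals and allow for losses when setting the group size. Report animals that lose expression as well as those that reach steady state.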